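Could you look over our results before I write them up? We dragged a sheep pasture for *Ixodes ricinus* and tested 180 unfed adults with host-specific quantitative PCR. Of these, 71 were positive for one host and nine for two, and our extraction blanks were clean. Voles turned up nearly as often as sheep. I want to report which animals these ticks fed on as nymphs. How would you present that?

Report every detection as "larval or nymphal meal, stage unresolved," including the 71 singles. Larval host DNA can outlast two molts and appear about as often as nymphal host DNA, sometimes alone, so your voles may have fed larvae. Keep the nine doubles once you exclude cross-reaction, since both meals may be real. To identify nymphal hosts, collect feeding nymphs from animals. Support for this carryover is limited and varies between labs, so check whether it holds for you by testing adults raised on a different known host at each stage.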